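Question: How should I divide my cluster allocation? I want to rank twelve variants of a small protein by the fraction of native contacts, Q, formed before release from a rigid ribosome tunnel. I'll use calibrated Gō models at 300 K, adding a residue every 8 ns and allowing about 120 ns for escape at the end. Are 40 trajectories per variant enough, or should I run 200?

Best answer: Before counting replicates, look at your two timescales. You may be loading a channel faster than it empties. Under those conditions its contents tend to get packed together, and because this affects every repeat, averaging won't remove it.

Your channel is the tunnel, and it receives fifteen residues per escape time. That is only a rough warning sign, but I'd suspect inflated Q. The excess needn't be equal across variants, so you could end up ranking their responses to compression.

Hurried growth can produce extra native contacts, apparently because the chain can't diffuse outward in time, even if the protein only folds once released. Spend the first part of your allocation finding an interval that accommodates this transport. Run one variant at 8 and 80 ns, with 40 independent trajectories each, and compare mean Q at every length. If they differ beyond their uncertainties, compare 80 with 800 ns. Take the shortest interval that matches one ten times longer, confirm it on your most dissimilar variant, and then budget 30 to 50 trajectories for each.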